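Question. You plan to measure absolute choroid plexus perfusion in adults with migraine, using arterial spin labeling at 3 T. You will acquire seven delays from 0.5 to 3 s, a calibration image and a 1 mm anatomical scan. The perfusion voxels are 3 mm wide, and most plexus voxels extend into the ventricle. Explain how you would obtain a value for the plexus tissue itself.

Model answer. Uncertain blood arrival time is the obvious concern, but seven delays allow it to be fitted.

The harder matter is unmixing a signal, which requires deciding what may contribute. Any real contributor denied a term enlarges the estimates for others. In air pollution accounting, dropping gas combustion can raise the estimate for garbage burning, probably because they share chemical markers.

Standard partial volume regression denies a term to cerebrospinal fluid (CSF). However, labeled water crosses into the ventricle and persists, as CSF's T1 is about 4.3 s. The adjacent plexus would receive the credit and appear better perfused than it is.

I would therefore include CSF, whose omission raises estimates by around 30% here, against 10% in cortex. After checking that the plexus is segmented as gray matter and subtracting the fitted arterial component, I would regress each delay's difference image on gray matter, white matter and CSF fractions in 5×5 kernels. Perfusion comes from the gray matter coefficient across delays. The CSF coefficient retains arterial signal and cannot quantify blood–CSF exchange.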